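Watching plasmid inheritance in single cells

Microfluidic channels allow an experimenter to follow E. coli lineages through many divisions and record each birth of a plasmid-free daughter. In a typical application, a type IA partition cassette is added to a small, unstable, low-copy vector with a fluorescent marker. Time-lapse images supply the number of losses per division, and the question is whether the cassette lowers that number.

Before imaging, flank the cassette, including parS, with high-affinity lac operators, and put lacIq on the backbone. Keep the replicon and markers outside the operators, and omit lac inducers. With direct cloning, ParB can spread from parS and silence neighboring genes, so a working cassette may appear useless. Bound LacI is intended to bar its path. The extra repressor is essential, because operators alone can leave losses near the empty-vector level. Support for this design is narrow, so image empty and cassette vectors, each with and without lacIq.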